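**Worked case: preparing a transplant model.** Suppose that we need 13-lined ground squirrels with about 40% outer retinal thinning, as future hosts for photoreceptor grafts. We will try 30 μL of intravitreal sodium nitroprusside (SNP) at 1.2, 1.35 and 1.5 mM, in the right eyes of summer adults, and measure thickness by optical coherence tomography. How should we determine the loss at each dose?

A loss needs a reference, and the handiest one, the other member of a pair, belongs to the treated subject. Whenever a treatment also affects its reference, the shared change drops out of the comparison.

Here that reference would be the left eye. At these doses in ground squirrels, the opposite eye can degenerate even when it receives only vehicle, for unknown reasons. True losses of 40% on the right and 20% on the left would read as 1 − 0.6/0.8, or 25%. We would reject as too weak a dose that had met our target.

Because comparing eyes can understate or hide SNP damage, measure each eye against itself. Randomize some squirrels, balanced for age, to vehicle in both eyes, and give the rest SNP on the right and vehicle on the left. Take volume scans before injection, and judge thinning at the same registered locations on days 14 and 21. Each eye's loss is 1 − follow-up/baseline thickness. For each dose, subtract the control animals' mean loss from that of the SNP eyes, then analyse the left eyes in the same way, as a second outcome.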